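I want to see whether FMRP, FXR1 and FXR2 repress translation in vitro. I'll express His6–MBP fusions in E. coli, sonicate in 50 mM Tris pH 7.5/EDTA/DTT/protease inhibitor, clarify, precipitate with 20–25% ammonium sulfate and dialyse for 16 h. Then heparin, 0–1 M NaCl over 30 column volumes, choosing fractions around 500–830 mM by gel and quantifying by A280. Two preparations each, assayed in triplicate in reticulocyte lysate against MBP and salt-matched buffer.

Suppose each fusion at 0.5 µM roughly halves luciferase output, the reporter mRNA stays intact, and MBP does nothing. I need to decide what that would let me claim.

Let's write down what enters the lysate with each fusion that doesn't enter with the controls. The first candidate is bacterial nucleic acid, which these proteins could carry and MBP would not, so that error wouldn't cancel. Double-stranded RNA in particular can activate PKR and inhibit translation while leaving the reporter intact.

How much should we expect to survive? Heparin competes for nucleic-acid-binding surfaces, and we are collecting protein that stays bound until 500–830 mM NaCl on a long gradient. Free RNA and RNA-loaded protein should mostly leave earlier, and the rising salt strips more away. Our 0.5 µM fusion is roughly 55 µg/mL, so even 1% contamination by mass gives only about 0.5 µg/mL, little beside the lysate's own RNA. PKR needs much less, but it prefers long duplexes, which would be a small part of any residue. Carryover is therefore a less likely explanation than the proteins themselves. We can read A260 alongside A280: a ratio near 0.6 excludes bulk contamination and supports our concentrations, while an eIF2α phosphorylation blot would address trace duplexes if we pursue mechanism.

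Next comes salt. A tenfold dilution of these fractions adds roughly 50–80 mM NaCl, enough to affect translation. But we have salt-matched buffer, so this cancels provided we match each protein's own pool. MBP covers the tag and added protein, and the intact reporter argues against nuclease contamination.

We can therefore claim that each recombinant fusion, at 0.5 µM, represses translation of this reporter about twofold in reticulocyte lysate, as measured by luciferase output, and that MBP, salt and mRNA degradation do not account for it. We haven't shown target selectivity, the step inhibited or repression in cells, and we would need dose-response curves before calling the three equally potent.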